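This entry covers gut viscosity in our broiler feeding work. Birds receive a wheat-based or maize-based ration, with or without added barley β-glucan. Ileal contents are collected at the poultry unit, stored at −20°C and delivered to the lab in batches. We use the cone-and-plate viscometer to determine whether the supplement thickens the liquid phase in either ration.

Measure every sample both unheated and after 10 minutes at 80°C, including controls. Freezing and thawing can hide essentially the whole β-glucan effect, probably by aggregating the polymer.

1. Thaw, mix and centrifuge at 12,000 × g for 10 minutes to remove particles.
2. Split the supernatant so that each bird provides paired readings.
3. Heat one portion at 80°C for 10 minutes, sealed to prevent evaporation. Mix and cool it. This reveals thickening that thawing alone misses.
4. Read both portions at one temperature and shear rate, such as 20°C and 129 s⁻¹, because both settings affect viscosity. Choose a cone that accommodates increases beyond a hundredfold.
5. Subtract heated control viscosity from heated supplemented viscosity within each ration. Controls can roughly double on heating, so unheated controls would inflate the effect.
6. Report both readings, describing heated values as recoverable thickening capacity. Their agreement with viscosity in the bird is untested, so check a few samples fresh and again after freezing and heating.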